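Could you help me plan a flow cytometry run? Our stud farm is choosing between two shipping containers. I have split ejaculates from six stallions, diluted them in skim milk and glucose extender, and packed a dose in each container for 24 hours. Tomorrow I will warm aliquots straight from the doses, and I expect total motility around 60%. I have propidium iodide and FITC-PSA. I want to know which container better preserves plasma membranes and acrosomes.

Ordinary live staining suits this job. It becomes misleading in capacitating media containing albumin, bicarbonate and calcium, where motile sperm agglutinate and are gated out, leaving too many dead cells in the count. Your sperm are in milk extender, which does not promote that clumping, so you have no need to fix and disaggregate them.

1. Code the doses so that the operator cannot identify the container. Warm each aliquot to 37 °C for the same time, and record total motility.
2. Dilute to about one million sperm/mL in your usual isotonic staining buffer.
3. Add propidium iodide and FITC-PSA at the concentrations titrated for your instrument, and incubate for about 10 minutes in darkness. Stagger the tubes so that each waits equally long.
4. Prepare unstained and single-stained controls for compensation and quadrant placement. Sperm that have been snap-frozen and thawed provide a damaged control.
5. Acquire promptly, alternating between containers. Use scatter to exclude milk particles and debris, select single sperm, and collect about 10,000 per tube.
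6. Score cells that exclude propidium iodide as membrane-intact. These sperm are not permeabilized, so PSA-positive cells have reacted or damaged acrosomes, while PSA-negative cells have intact ones.
7. Tabulate the membrane-intact, total reacted and live reacted percentages beside motility. As a routine check, membrane integrity should be close to motility or above it.
8. For each stallion, subtract one container's result from the other's, and report the mean paired difference with its confidence interval. Treat the stallion as the unit of replication.

Favor the container that leaves more sperm with both membrane and acrosome intact, provided that motility holds up as well.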